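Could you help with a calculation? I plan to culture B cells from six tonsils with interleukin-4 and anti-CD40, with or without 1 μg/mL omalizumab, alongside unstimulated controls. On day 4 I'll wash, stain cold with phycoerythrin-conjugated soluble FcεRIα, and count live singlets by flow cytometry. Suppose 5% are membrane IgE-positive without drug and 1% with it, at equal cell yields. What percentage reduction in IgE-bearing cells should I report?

The arithmetic gives me (5 − 1)/5, or 80%, and equal yields make that the reduction in stained cell numbers too. To call it a loss of IgE-bearing cells, though, I need such a cell to be equally detectable in both cultures.

What else differs between them? One has spent four days in omalizumab, which binds the Cε3 domain of IgE and prevents it from binding FcεRIα, the very reagent used for staining. That site is also accessible on membrane IgE. A drug-coated cell could therefore be alive, still carry IgE and fall into the negative gate. This error affects only the treated arm, so it cannot cancel, and unstimulated controls won't reveal it.

Could it be large enough? It would have to push four of every five positive cells below the gate to explain everything. The dose is about 7 nM, around or above the drug's dissociation constant, and bivalent binding at a cell surface should strengthen its hold. Washing removes free drug, but bound drug leaves slowly, especially in the cold. Since membrane IgE staining is often dim anyway, I think masking could readily account for most or all of the drop. Equal yields don't settle it, because losing 4% of the culture would barely show.

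I would not report a percentage reduction in IgE-bearing cells from these data. I would report 80% fewer cells stained by FcεRIα, a fall of four percentage points that probably reflects substantial masking. To check, I would add 1 μg/mL omalizumab to an aliquot of untreated day 4 cells for 30 to 60 minutes on ice, then wash and stain. A fall towards 1% would show that masking alone suffices. For the real reduction, I would stain both arms with an anti-IgE antibody verified not to compete with omalizumab, after a brief acid wash to remove CD23-bound IgE, and calculate it for each tonsil.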